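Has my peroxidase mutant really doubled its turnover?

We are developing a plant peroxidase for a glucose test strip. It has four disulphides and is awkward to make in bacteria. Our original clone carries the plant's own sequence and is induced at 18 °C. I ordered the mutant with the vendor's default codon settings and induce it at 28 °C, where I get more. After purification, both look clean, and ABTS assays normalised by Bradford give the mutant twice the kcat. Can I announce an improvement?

You cannot tell from this pair. With a difficult folder, the very same amino acid sequence can show severalfold different apparent kcat when its codons or expression temperature change. Bradford counts poorly functioning protein too, and even a column that selects for the active site may let it through.

Put your mutation into the original clone by site-directed mutagenesis. Try the unmutated enzyme at 18 °C and 28 °C, keep the temperature that delivers more units per milligram, and make both proteins there with one strain and one protocol. Add flasks if you run short.

Compare several independent preps of each. Check haem loading, and if you can measure functional sites, divide Vmax by that concentration and state the active fraction. Believe the doubling if it exceeds prep-to-prep variation and reappears when both are made at the other temperature.

The basis for this caution is slim and comes from a protease, so your parent preps are a useful test. Meanwhile, describe the difference as apparent and confounded with production.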